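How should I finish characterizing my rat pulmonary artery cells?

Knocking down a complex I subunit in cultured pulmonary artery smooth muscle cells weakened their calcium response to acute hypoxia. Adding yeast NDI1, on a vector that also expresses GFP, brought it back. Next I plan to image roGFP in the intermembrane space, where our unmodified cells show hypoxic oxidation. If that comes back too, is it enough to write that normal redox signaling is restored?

Best answer: You need a matrix recording to support that claim, because the matrix is the side NDI1 faces. An intermembrane probe can report a familiar response from an unfamiliar source.

In mouse glomus cells, low oxygen ordinarily decreases matrix reactive oxygen species (ROS), yet with NDI1 it increases them. The intermembrane signal goes up in both cases. Presumably reduced ubiquinone backs up, NDI1 leaks electrons, and the resulting peroxide travels outward. NDI1's reputation for lowering ROS is little help when downstream electron flow slows. The evidence is narrow, though, and glomus mitochondria are unusually sensitive to oxygen, so establish the direction in your rat cells yourself.

First, switch to an NDI1 vector without GFP, which would bleed into your measurement. Put matrix-targeted roGFP into unmodified cells, knockdown cells and both of those with NDI1. Treat NDI1 on the normal background as an experimental group, since it can apparently override native complex I.

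Next, track individual cells from baseline through hypoxia and back. Divide background-subtracted fluorescence at 400 nm excitation by that at 484 nm. Your readout is this ratio at the end of hypoxia minus its starting value, with positive numbers indicating oxidation. Once the trace recovers, apply 0.1 mM hydrogen peroxide as a probe check. Compare signs between groups, and use the first recordings to estimate effect size and spread.

Then find out which enzyme is responding by watching NADH autofluorescence with 1 µM rotenone. If complex I carries the response, rotenone should elevate NADH and block any further hypoxic rise. If NDI1 carries it, rotenone should barely matter, although the kinetics may differ from normal.

Should reversible matrix oxidation appear only with NDI1, write that the response is rescued with altered ROS compartmentalization. Avoid claiming that ROS caused the calcium recovery, since restored NADH signaling could also explain it.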